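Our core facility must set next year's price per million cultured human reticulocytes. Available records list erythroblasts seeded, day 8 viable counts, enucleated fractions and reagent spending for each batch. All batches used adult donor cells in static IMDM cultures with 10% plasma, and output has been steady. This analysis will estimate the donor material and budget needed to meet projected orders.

Costing will follow a check of the basal medium, because IMDM can suppress output even with plasma and so inflate donor requirements. Human plasma-like medium (HPLM) may give about double the enucleation, plus additional cells, although independent confirmation is lacking. We will culture at least three donors in both bases at matched density, each with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, feeding on days 3 and 6. Day 8 yield equals viable count × enucleated fraction ÷ cells seeded. Orders divided by the better yield will give the erythroblast input to cost.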